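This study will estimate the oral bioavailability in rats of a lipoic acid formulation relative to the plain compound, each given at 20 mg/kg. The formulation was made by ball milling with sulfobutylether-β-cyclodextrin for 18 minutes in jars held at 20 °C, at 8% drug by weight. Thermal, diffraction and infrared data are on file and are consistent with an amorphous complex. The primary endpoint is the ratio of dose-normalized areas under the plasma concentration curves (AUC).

Assay the powder for intact lipoic acid before any animal is dosed. Even short, cooled milling can remove a third or more of this drug, probably through heat and shear at ball impacts. The data on file cannot exclude that, since depleted powder can look like a complex by all three techniques. Because the endpoint divides AUC by dose, missing drug would be misread as poorer absorption.

1. Several fresh portions will be sonicated in 1:1 methanol and water, filtered and analyzed by HPLC at 215 nm. An unmilled blend will serve as the extraction control.
2. Loading will be reported as intact drug mass over powder mass. Recovery will be that loading over 0.08, corrected for moisture change.
3. Low recovery will trigger longer extraction and analysis of jar and ball rinses, to identify drug that was merely left behind.
4. The powder dose will be 20 mg/kg divided by measured loading. Evidence on the size of milling losses is narrow, so only this batch's value will be used.
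5. A substantial shortfall will lead to reformulation, since giving more powder also exposes the animals to more carrier and any breakdown products. Milling will be retained only if a lower-energy time course shows crystallinity vanishing before content declines.
6. Replacement batches will be spray-dried (inlet 120 °C, outlet 54 °C) or freeze-dried from 1 g of total solids in 50 mL of water, dissolved at 40 °C with the cyclodextrin added first. Assayed recovery will decide between them.
7. The chosen batch will undergo dissolution testing, in which dissolved plus residual drug must account for the assayed dose.

Relative bioavailability will then be calculated as (formulation AUC / assayed formulation dose) divided by (reference AUC / reference dose).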